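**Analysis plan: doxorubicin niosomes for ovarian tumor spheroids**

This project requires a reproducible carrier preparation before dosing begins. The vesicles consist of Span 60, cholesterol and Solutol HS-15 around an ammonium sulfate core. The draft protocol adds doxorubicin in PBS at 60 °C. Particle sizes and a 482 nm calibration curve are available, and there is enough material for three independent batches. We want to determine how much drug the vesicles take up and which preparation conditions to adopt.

The primary condition will be room temperature with pH 9 Tris outside the vesicles. The draft conditions suit rigid liposomes, but these niosomes take in doxorubicin without heat, and warming appears to exhaust their gradient. We also expect Tris to give around twice the entrapment of PBS, plausibly because alkalinity leaves more drug uncharged.

**Preparation.** Each batch will contain Span 60, cholesterol and Solutol in a 55:35:10 molar ratio, hydrated with 120 mM ammonium sulfate. Sonication and extrusion will precede drug addition. Immediately after exchange into 0.1 M Tris, pH 9.0, 1.8 mL of vesicles will receive 0.2 mL of 1 mg/mL doxorubicin in saline. Membrane mass will provisionally be 2 mg. Tubes will stand in the dark without stirring.

**Comparisons.** Since prior evidence is slight, portions of every batch will be loaded in each buffer at both room temperature and 60 °C. This design cannot distinguish pH from buffer identity.

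**Measurement.** At 15, 30 and 60 minutes, we will retain whole suspension and immediately centrifuge a matching aliquot at 4 °C. Suspension and supernatant will be diluted identically in 1:1 isopropanol and Tris and read at 482 nm against matched standards. Entrapment (%) will equal 100 × (1 − supernatant concentration/total concentration).

**Controls.** Vesicles made and loaded entirely in Tris will estimate uptake without a gradient, which could account for half or more of the signal. A centrifuged drug-only tube will expose precipitation that would otherwise count as entrapment. Total drug will be measured before and after loading to detect degradation.

**Decision.** We will report differences within each batch and adopt the condition and time with the highest entrapment, provided drug loss does not explain it. We anticipate somewhat over half the drug being entrapped, so free drug will be removed before spheroids are dosed.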